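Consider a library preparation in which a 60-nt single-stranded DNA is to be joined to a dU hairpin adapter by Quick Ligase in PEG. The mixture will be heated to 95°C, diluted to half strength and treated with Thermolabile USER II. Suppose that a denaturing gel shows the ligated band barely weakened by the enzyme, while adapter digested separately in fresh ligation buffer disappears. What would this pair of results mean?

The enzyme is active, but most library hairpins remain closed. USER II cuts only about a tenth of ligated product in such a mixture, for an unknown reason, so free adapter is a misleading control. The product itself is cleavable: column purification followed by digestion in CutSmart opens about 85%, with about 10% column loss for picomoles of a roughly 100-nt product. Purify on an RNA Clean & Concentrator column, digest in CutSmart for 15 minutes at 37°C, and confirm loss of the ligated band against an identically processed no-enzyme control before PCR.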